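Measuring carbon monoxide in a mouse's lung is meant to show whether a drug has delivered the gas there. Yet a slow-releasing drug can work without a detectable rise, probably because a large, variable natural pool swamps the small addition. A total can stay flat while one ingredient changes.

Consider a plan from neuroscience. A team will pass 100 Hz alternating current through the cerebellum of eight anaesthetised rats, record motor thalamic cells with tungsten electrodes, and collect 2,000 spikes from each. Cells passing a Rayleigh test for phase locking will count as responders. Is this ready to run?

This test also rests on a total, adding spikes as arrows that point to their place in the cycle, and totals can bury real changes. The spikes correspond to the pooled gas, except that they can cancel outright. Around this highly effective frequency, thalamic cells often fire at two phases half a cycle apart. Tightly controlled cells could therefore be declared unresponsive.

The drug researcher must turn to a different readout, but this team needs only extra arithmetic. Plot each cell's phases, then calculate the phase-locking value, the length of the average arrow, twice: once as usual, and once with every angle doubled, so that opposite arrows agree. Judge from the larger value, with a conservative cutoff of about 0.094 for 2,000 spikes, and do likewise at any frequency added later.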